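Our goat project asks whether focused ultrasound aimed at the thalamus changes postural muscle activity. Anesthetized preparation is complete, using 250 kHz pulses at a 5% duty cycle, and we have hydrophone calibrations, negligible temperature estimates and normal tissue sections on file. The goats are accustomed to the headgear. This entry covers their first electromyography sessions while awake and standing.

1. Sonicate each goat for about ten seconds before recording, because settings that leave tissue intact can still disturb a conscious animal.
2. After any head shake or sudden movement, reduce intensity and retest until the goat stays calm, since tolerance is individual.
3. Allow for ending near one third of the anesthetized intensity. This is a tentative sheep estimate, so let each goat's behavior decide.
4. Log the final level and compare on-target recordings with equally intense off-target and no-ultrasound controls, because the reduced dose must still be shown to work.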